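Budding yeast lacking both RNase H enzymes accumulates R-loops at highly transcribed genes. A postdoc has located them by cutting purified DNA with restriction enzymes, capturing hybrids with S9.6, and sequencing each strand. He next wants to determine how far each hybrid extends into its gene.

His fragments end at restriction sites. Each captured length therefore equals the hybrid plus two unknown flanks. Eliminating those flanks requires cutting at the junctions, and capture requires that the hybrid survive.

Mung bean nuclease largely satisfies both requirements and removes the displaced strand. S1, despite also preferring single strands, tends to shift boundaries and distort stranded maps.

He should therefore digest with 5 U of mung bean nuclease per 100 µl overnight at 37 °C before purification, sonication, capture and stranded sequencing. Junction cuts recur while sonication breaks scatter, so stacked read starts estimate the boundaries.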